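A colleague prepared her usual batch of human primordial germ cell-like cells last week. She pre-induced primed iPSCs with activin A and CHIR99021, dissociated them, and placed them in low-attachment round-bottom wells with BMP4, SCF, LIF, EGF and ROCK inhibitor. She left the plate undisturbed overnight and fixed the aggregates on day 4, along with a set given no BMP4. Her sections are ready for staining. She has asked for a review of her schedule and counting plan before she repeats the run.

Co-stain the sections for TFAP2C, SOX17 and NANOG, and divide the number of triple-positive cells by all nuclei counted. The combination matters because SOX17 also labels endoderm. She should sample several aggregates at several depths, since germ cell-like cells can cluster, and apply identical thresholds to the set without BMP4.

Her overnight wait needs no correction. A first-day delay is harmful when attached primed cells rely on a Geltrex overlay to generate their own inducing signals. In that system, the matrix goes on about two hours after seeding, with ROCK inhibitor still present, because waiting 24 hours gives epiblast-like or amniotic cysts without germ cell-like cells.

She supplied BMP4 directly to pre-induced aggregates. Her induction is driven by cytokines, and there is no overlay whose timing could go wrong. Adding an early matrix step would only introduce a new variable into an established procedure.

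She should count as usual and, provided the BMP4-treated aggregates show clear induction over the controls, repeat the run on the same schedule.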